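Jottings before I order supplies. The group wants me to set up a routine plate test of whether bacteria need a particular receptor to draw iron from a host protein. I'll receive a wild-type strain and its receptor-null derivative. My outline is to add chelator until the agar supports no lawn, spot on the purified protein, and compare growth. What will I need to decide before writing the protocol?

I must decide the chelator level, and losing the lawn is too weak a criterion. Moraxella catarrhalis O35E without its receptor TbpA grows like wild type on human transferrin on lawn-free brain heart infusion agar containing 20 µg/ml of the chelator Desferal. At 30–50, only wild type grows. Whether my system does likewise remains to be seen, but if so, I'd wrongly dismiss the receptor. I'll titrate the chelator against both strains, including buffer spots, and write into the protocol a concentration where the mutant fails and wild type thrives only on protein.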